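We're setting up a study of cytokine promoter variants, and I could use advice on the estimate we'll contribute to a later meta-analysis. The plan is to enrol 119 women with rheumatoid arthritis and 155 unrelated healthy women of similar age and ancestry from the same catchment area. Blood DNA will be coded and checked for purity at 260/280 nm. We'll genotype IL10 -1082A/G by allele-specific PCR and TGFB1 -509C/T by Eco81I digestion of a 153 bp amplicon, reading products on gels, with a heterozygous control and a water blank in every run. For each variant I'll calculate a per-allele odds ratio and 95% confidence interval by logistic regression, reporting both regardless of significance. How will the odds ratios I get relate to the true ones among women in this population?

Your measurement depends on germline sequence, which is well protected on its way from vein to gel. While blood waits, leukocytes may change their cytokine expression or die, and arthritis and its treatment alter which cells are present. None of that changes the base at either promoter position. Ordinary handling leaves DNA amply long for these PCRs, and Eco81I encounters a fresh, unmethylated amplicon, so disease-related methylation cannot affect cutting.

The more credible risk is miscalling. Incomplete digestion can make a homozygote for the cut allele look heterozygous, while allele-specific PCR can misprime or lose an allele. Your heterozygous control reveals run-wide failure of either allele reaction or the enzyme, and the blank reveals contamination. Occasional tube-level errors could remain, but with coded samples they should affect both groups similarly. An error rate of a percent or two would move a true odds ratio of 1.50 only to roughly 1.47. Substantial distortion would require frequent errors or different treatment of the groups, and nothing here suggests either.

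Ancestry could also confound the comparison, since IL10 -1082 frequencies vary considerably among populations. However, a spurious odds ratio of 1.2 needs an allele frequency gap of roughly four percentage points from ancestry alone, which is unlikely with similar ancestry and a shared catchment.

Your odds ratios should therefore be approximately unbiased estimates of the population associations, with sampling error dominating. With 238 case alleles, 310 control alleles and minor allele frequencies around 0.3–0.5, the standard error of each log odds ratio will be roughly 0.18. The 95% interval will extend about 1.4-fold either way, so an estimate of 1.20 would span roughly 0.84–1.71. A modest real effect will usually be nonsignificant, but your estimates remain suitable for pooling. Go ahead, reporting genotype counts, the effect allele and strand, and each log odds ratio with its standard error.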